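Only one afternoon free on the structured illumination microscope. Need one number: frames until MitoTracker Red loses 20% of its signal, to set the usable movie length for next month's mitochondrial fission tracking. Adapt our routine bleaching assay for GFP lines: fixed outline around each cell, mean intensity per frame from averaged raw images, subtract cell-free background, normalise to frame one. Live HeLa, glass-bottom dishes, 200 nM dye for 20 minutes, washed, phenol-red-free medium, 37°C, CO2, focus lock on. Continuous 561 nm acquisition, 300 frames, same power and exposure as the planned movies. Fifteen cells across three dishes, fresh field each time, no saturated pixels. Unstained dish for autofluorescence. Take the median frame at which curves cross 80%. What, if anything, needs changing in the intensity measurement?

The required quantity is the frame at which mitochondria have lost 20% of the signal available for tracking. Averaging raw images avoids reconstruction scaling, focus lock limits drift, and matched illumination reproduces the dose per frame. Saturation and autofluorescence are also covered.

The remaining assumption is that a whole-cell mean follows mitochondrial brightness. For a GFP that stays in place, the mean falls as the labelled structure bleaches. MitoTracker Red, however, accumulates through membrane potential. Some becomes covalently bound to thiols, but the unbound fraction can escape if intense illumination depolarises the mitochondria. Washing beforehand does not prevent this, and 300 continuous SIM frames make it a credible risk.

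Dye released into the cytoplasm is initially still inside the cell outline. Suppose mitochondria start with 100 units, of which 10 bleach and 20 move into the cytoplasm. The whole-cell measurement reports a 10% loss, although the mitochondria have lost 30% and now sit on a brighter background. Subtracting a cell-free region cannot correct this, so the usable movie length would be overestimated.

A fixed mitochondrial outline would introduce another error, because organelles moving out of it would look like bleaching. The mask must therefore follow them, without a fixed intensity threshold that discards them as they dim. This uses the same images and costs no microscope time.

Keep the acquisition, but segment mitochondria in each averaged raw frame with an adaptive threshold, and measure their mean intensity minus that of nearby cytoplasm. Normalise to frame one and take the median 80% crossing, counting cells that never cross as beyond 300 frames. Because light damage can itself alter fission, end the usable window earlier if swelling or widespread fragmentation appears before that crossing.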